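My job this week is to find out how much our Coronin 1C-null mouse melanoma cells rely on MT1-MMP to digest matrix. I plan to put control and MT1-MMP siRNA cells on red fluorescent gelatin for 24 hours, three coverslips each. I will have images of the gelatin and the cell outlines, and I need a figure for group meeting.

Ordinarily I would count spots beneath cells, but that misses the distant ones, which should fall more than tenfold. Fewer cells will degrade, yet those that do will lose few spots. Pooling hides this difference.

Distant spots might be footprints or come from vesicle-borne protease, so any claim of secretion must wait for tracking on the same gelatin and tests of conditioned medium.

I will plate equally and sparsely, estimate false spots on a cell-free coverslip, and plot percentage of degrading cells, underlying spots per degrading cell, and outside spots divided by cell-free area.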